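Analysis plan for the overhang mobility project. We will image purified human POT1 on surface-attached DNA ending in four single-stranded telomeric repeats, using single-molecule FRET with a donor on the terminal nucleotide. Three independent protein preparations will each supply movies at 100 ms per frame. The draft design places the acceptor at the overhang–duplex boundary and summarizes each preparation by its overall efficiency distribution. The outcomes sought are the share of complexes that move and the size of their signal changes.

Both outcomes will instead come from individual traces, because pooled distributions of this complex appear static despite widespread fluctuation. We will score opposing donor and acceptor changes in a few hundred molecules after washout. The acceptor will sit 4.5 base pairs within the duplex, where POT1's largest upward swings on four repeats are about double those at the boundary. Amplitudes will be measured from that construct's bound baseline. We will classify complexes as mobile when their signal differs from bare DNA, fluctuates independently of concentration over 1–50 nM POT1, and remains bound through 30 minutes with ten-fold excess competitor.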